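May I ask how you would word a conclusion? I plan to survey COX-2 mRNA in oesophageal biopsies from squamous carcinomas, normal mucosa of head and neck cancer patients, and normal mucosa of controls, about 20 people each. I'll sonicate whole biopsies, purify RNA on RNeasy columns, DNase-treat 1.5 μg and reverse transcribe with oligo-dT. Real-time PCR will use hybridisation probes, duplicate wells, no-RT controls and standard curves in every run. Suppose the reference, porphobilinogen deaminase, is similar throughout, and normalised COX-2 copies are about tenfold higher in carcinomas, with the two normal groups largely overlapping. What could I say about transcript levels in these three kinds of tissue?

The wording depends on what the assay measures, which is COX-2 mRNA relative to a reference transcript in a whole biopsy. One concern is that mRNA may not track protein in tumour cells, since COX-2 is also regulated through translation and protein turnover, and stromal or inflammatory cells can contribute transcripts. These effects could be substantial for a claim about tumour-cell protein. They do not alter a comparison of tissue transcript levels, which is the question here.

A technical bias would have to be large and specific to one group, since tenfold corresponds to about 3.3 PCR cycles. The reference is similar throughout, so a shifting denominator is not responsible. Uneven RNA degradation can affect oligo-dT priming, but a consistent tenfold distortion with a steady reference is unlikely. DNase treatment and no-RT controls address genomic DNA, while probes and standard curves address specificity and efficiency.

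The overlap between the normal groups needs modest wording. About 20 people per group can reveal a large shift, but could miss a small one, so overlap does not establish equivalence.

A fair conclusion would be: "COX-2 mRNA, normalised to porphobilinogen deaminase, was about tenfold higher in oesophageal squamous carcinoma biopsies than in normal oesophageal mucosa. Levels in normal mucosa from patients with head and neck cancer largely overlapped those of controls, with no clear evidence of elevation." The fold differences should be given with confidence intervals, leaving protein levels and the cellular source for separate work.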